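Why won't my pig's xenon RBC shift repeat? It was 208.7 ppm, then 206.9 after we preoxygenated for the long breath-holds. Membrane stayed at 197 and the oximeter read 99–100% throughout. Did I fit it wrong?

Probably not. The preoxygenation is the likeliest cause. In pigs, unlike humans, the RBC shift falls as oxygenation rises, and it appears to keep falling after hemoglobin is saturated. Going from 40% to 100% oxygen can lower it by about 2 ppm without the oximeter changing. The steady membrane peak fits this and argues against a referencing error, provided it wasn't fixed in the fit.

The size of the effect isn't firmly established, so check it in your pig. Scan at baseline oxygen, after preoxygenation, and back at baseline, allowing about 20 minutes at each level. Match inflation and hold length, and take a blood gas just before each scan. Plot the RBC-to-membrane separation against arterial oxygen pressure. A reversible shift with stable fits is probably real, in which case compare only scans with identical preparation.

If the shift doesn't follow oxygen pressure, check these:

1. A weaker RBC peak may be getting pulled toward the overlapping membrane peak. Preoxygenation shortens alveolar xenon T1, so late spectra add mostly noise. Refit the same early second of both holds with a complex time-domain model, free phases and several starting values. If the gap closes or depends on the starting guess, blame the fit.
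2. The longer hold may have changed the physiology. Sustained airway pressure reduces capillary blood volume and cardiac output, which the oximeter can miss. Fit successive one-second blocks, and if the shift drifts while the signal is still strong, use shorter holds at lower pressure.
3. Preoxygenation may have collapsed dependent lung, changing which regions you sample. Look for this on proton images, and recruit and restore PEEP if you find it.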